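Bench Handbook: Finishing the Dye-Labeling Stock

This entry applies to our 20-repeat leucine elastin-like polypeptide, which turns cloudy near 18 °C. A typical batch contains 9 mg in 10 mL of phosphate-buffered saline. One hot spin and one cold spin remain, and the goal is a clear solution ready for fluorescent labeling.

Gentle cold resuspension is customary, but this short chain can stay aggregated where longer ones dissolve, so the cold spin would discard it.

1. Dilute to 25 mL beforehand, because precipitation worsens above roughly 0.4 mg/mL.
2. Warm briefly, spin promptly, and ice the pellet to limit persistent aggregation.
3. Resuspend in 25 mL of ice-cold buffer and bath sonicate on ice, starting with 30 minutes, to break up aggregates.
4. Check a test spin's fractions on a gel before spinning everything, because other groups' experience is mixed.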